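Mass spectrometry imaging is used to map ferulate in the cell walls of wheat grain. In young grain, however, heavy isotopes of plentiful acetylated fragments fall at almost the same mass as the scarce ferulate-bearing ones, and the map may chiefly show acetylation.

Gels are used to approve PCR fragments for assembly in yeast. A long fragment can look correct yet assemble badly, probably because it lacks a little DNA at its ends. In both methods, molecules too similar to resolve are credited to the expected species.

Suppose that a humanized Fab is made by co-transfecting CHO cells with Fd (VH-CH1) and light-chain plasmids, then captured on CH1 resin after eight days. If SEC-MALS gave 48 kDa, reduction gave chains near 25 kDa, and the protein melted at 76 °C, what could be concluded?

The 48 kDa peak, like the ferulate signal or the DNA band, has room for a second occupant. Fd weighs about as much as light chain, so Fd–Fd would be scored as Fab, exaggerating purity.

Some humanized heavy chains do bypass the chaperone BiP and emerge as homodimers, even during light-chain co-transfection. Melting might have distinguished them, but Fd dimers happen to melt at Fab-like temperatures. The results would establish only a stable dimer containing CH1. To identify it, obtain a non-reduced intact mass spectrum and compare it with the masses calculated for Fd–light, Fd–Fd and light–light, allowing for modifications and subtracting 2 Da per disulfide.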